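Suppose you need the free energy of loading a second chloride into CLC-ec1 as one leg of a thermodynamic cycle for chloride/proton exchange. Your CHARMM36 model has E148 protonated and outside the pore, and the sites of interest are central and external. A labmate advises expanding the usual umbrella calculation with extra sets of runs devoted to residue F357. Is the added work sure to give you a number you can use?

Without those runs, short windows that bias only the ions show no minimum for the doubly loaded state. F357 coordinates through its backbone, but its side chain controls the map: the minimum is there with χ1 held near −160° and gone near −70°.

So yes, separate maps will expose that dependence in your setup. They won't by themselves supply an equilibrium loading energy. It remains open whether short windows miss a real state through infrequent flips or the restraint stabilizes an unfavorable one. Your number has to come from steps 4 and 5.

1. Build one map with χ1 restrained near −160° and another near −70°. Set windows every 0.5 Å with a 20 kcal/mol/Å² ion bias. This keeps the rotamers from being blended in accidental proportions.

2. Run each window for 500 ps and exclude the opening 50 ps to allow relaxation. Record the rotamer with each map, because the result is conditional on it.

3. Obtain a χ1 profile for each occupancy, with windows every 10° at 20 kcal/mol/rad², starting once from each rotamer. Loading changes which rotamer is favored, so a single profile won't do. This checks internal consistency, though how it ranks against other checks is untested.

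4. Bias χ1 and the ion positions in the same calculation, and extend it until the two starting rotamers give matching surfaces. A result that still depends on its start isn't ready for a cycle.

5. Convert the surface to probabilities, sum over χ1, and take ΔG = −kT ln(P₂/P₁) between the doubly and singly loaded regions, corrected to your chloride concentration. This gives each rotamer its proper weight.

6. Compare with experiment, and investigate the force field and protonation states if they conflict. Picking the better-looking restrained map would discard the weighting. Enter the value from step 5 in the cycle.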